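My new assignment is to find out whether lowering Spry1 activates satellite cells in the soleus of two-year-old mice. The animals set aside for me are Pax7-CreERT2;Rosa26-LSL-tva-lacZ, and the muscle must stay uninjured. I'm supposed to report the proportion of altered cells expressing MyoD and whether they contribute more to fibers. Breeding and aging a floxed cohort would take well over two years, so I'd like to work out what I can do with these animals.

My instinct is to cross off RCAS, since it favors cycling cells and mine will mostly be resting. That would be premature. Given through the tail vein, it marks enough TVA-expressing satellite cells for a knockdown readout in this line's uninjured adult tibialis anterior. But labs don't all get the same result, and neither soleus nor old age is established territory.

So my first job is a small feasibility test in aged soleus itself. I need a few mice with TVA and a few without, all given tamoxifen. Three days later I'll start three consecutive daily injections of concentrated, titered RCASBP(A) carrying scrambled shRNA and mCherry. EdU stays on continuously through dosing and several days beyond. Three weeks after the final injection, I'll count red Pax7+ cells.

The EdU matters because I can't assume the virus enters resting cells. It might catch occasional dividers that settle afterward, and then a Spry1 phenotype could mean trouble returning to rest.

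For orientation, adult tibialis controls have more than 95% Pax7+ and less than 5% MyoD+ among labeled single cells, with a small percentage of fibers labeled. I'll need my own soleus baseline.

The full experiment would follow the same schedule with Spry1 hairpins, scrambled virus at equal titer, and a tristetraprolin hairpin mix. That mix lifts the MyoD+ fraction over threefold in adult tibialis, though I can't count on that here. I'd verify Spry1 depletion and read MyoD beside labeled fibers per labeled single cell, since cell loss alone inflates the latter.

To attribute red fibers to fusion, I'd also harvest around day three. Fibers being blank then is only anecdotal, and it tells me something only if satellite cells already glow.

I'll request just the pilot animals now. If labeling is countable, needs TVA and falls mainly in EdU-negative cells, I'll commit the cohort. Failing that, I'll use a vector that infects nondividing cells.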